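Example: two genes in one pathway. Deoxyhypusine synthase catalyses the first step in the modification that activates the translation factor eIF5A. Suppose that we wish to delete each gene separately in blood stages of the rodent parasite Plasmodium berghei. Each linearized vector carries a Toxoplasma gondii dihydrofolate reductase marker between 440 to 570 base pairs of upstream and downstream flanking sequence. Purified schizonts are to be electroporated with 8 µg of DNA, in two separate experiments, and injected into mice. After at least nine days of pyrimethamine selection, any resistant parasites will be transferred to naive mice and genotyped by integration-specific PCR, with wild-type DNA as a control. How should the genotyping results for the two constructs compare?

I start with what this method relies on. Schizont electroporation, the Toxoplasma marker and pyrimethamine selection in mice were developed for P. berghei itself, so the organism fits. The method needs efficient homologous recombination and a mutant that can multiply in blood. Because blood stages are haploid, one replacement removes the only copy, and selection demands many rounds of growth without it.

That last requirement is where I expect both deletions to fail. eIF5A is a core translation factor, and its activity depends on hypusine. Deoxyhypusine synthase performs the committed step, with no known bypass, and the parasite cannot be expected to borrow modified eIF5A from its host cell. Losing the enzyme should therefore be about as lethal as losing its substrate. Inherited protein might briefly sustain a mutant, but not through nine days and a passage.

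Could the loci simply resist recombination? Flanks of 440 to 570 base pairs are on the short side and reduce efficiency, but they are within the working range for this parasite. Both genes should be actively expressed, so I have no particular reason to suspect inaccessible chromatin. Targeting would have to fail at both loci in both experiments, which is possible but much less likely than lethality. It limits what a negative result proves without changing my prediction.

I expect the two constructs to give the same result, with no viable knockout for either. Some mice may stay negative. Any resistant parasites should retain the wild-type gene and lack the pair of correct 5′ and 3′ integration products, surviving through episomal vector, integration elsewhere or spontaneous resistance. An isolated junction band would not establish deletion. I would read this as suggesting that both genes are essential in blood stages, and confirm it by showing that the loci accept a function-preserving replacement, or by conditional depletion.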